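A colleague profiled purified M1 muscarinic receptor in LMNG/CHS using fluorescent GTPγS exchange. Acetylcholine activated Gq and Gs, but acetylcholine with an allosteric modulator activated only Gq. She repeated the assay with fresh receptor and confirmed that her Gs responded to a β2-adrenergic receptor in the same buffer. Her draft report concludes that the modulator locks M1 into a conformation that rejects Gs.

Her controls establish that the observation is reproducible and the Gs is functional. All were run in detergent, however, and micelles can silence a single coupling under a single ligand condition in an otherwise active receptor. Adding CHS does not guarantee membrane-like behavior.

The conclusion needs a bilayer experiment. She should take one M1 preparation and assay it both as it is and in 12% DMPC:CHAPSO bicelles (2.8:1), well below its thermal inactivation midpoint. Each G protein needs ligand-free, acetylcholine-only, modulator-only and combined wells at saturation. Dunnett's test should use the ligand-free wells from the matching environment.

A restored Gs response would make this an environment-dependent loss. A loss that persists in bicelles, and in cellular cAMP assays with both ligands while IP1 still rises, would support selectivity. Too few receptors have been examined to say which is likelier.

Meanwhile, the draft should read: "The combination gave no detectable Gs activation in LMNG/CHS. The lack of a bilayer may be responsible, and this remains to be tested in lipid."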